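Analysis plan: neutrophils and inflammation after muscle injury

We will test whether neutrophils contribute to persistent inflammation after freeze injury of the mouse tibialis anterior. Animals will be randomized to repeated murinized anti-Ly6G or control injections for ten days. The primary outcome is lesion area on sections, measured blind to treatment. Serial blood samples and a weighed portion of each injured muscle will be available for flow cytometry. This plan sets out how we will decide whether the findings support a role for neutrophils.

Lesion area will be interpreted only after testing for monocyte gains. Murinized anti-Ly6G can eliminate neutrophils while increasing monocytes, which could mask or generate an effect. Simply confirming that other cells survive would overlook this. Evidence comparing regimens is sparse and comes from skin, so we assume no particular increase in muscle.

1. Each depleting antibody will have its own injured, isotype-matched controls.
2. Blood will be drawn at baseline, 24 hours after every injection and immediately before the next. Muscle will be collected on day ten.
3. Gates will exclude Ly6G as a marker because treatment masks it. Within live CD45+ CD11b+ cells, neutrophils will be Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative. Monocytes will be CD115-positive in blood and Ly6C-high in muscle.
4. We will report cells per microliter and per milligram, with depleted-to-control ratios and 95% confidence intervals. Percentages are unsuitable because removing a fraction f of leukocytes multiplies the remaining shares by 1/(1−f).
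5. Acceptance requires sustained neutrophil loss and no material monocyte change, upward or downward, in either compartment, judged against control variability. Wide intervals will count as inconclusive. If these criteria are met, one regimen suffices.
6. A monocyte increase will trigger a repeat with rat 1A8 under the same criteria. That antibody may deplete inadequately, especially in C57BL/6 mice or over long courses, and is not guaranteed to spare monocytes. Should it fail, we will use genetic neutropenia, validated identically.

If two regimens are run, smaller lesions under both will support a neutrophil contribution. Unchanged lesions under both will argue against one, provided each substantially reduced muscle neutrophils. An effect confined to rat antibody will suggest monocyte compensation. An effect confined to murinized antibody will be reported as unresolved, since depletion depth and monocytosis would both be possible explanations.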